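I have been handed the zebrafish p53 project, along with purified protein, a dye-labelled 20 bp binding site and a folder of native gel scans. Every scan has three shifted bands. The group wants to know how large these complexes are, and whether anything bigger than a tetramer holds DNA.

Native shifts arise from charge and shape as well as mass, so I cannot size these. I need SDS separation with the probe still aboard. Although glutaraldehyde barely reacts with duplex DNA, mildly fixed human and mouse p53 keep a short duplex through SDS-PAGE.

I'll fix my binding reactions for 20 minutes, starting at 0.025% glutaraldehyde, load them unheated and run at 4°C. Then I'll scan the dye and stain the protein. Position gives approximate size, and fluorescence identifies the DNA carriers. Zebrafish protein may differ, so I'll first compare fixed, unfixed and probe-only lanes.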